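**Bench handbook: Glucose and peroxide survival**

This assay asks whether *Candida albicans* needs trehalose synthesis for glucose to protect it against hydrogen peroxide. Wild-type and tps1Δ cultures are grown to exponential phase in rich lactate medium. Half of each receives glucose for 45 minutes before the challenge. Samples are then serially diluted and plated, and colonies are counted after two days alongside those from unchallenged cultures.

1. Dilute and wash both strains in sterile 1 M sorbitol, because PBS can kill tps1Δ cells, apparently osmotically.
2. Verify recovery against growth medium for every strain and treatment after your longest handling time. Normalizing cancels dilution losses only when challenged and unchallenged cells suffer equally.
3. Use matched prototrophs and lower mutant peroxide doses to keep survival interpretable. Expect no glucose protection in the mutant under these combined conditions, although sorbitol's separate contribution is uncertain.
4. Repeat any PBS experiment suggesting trehalose is dispensable, because unequal losses can mimic protection.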